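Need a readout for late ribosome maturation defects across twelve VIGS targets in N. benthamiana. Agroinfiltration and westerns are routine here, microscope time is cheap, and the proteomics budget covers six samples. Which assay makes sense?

I'd screen by imaging a fluorescent fusion to a recycling factor such as NOG1 (tagged N-terminally) or eIF6. Failed release from cytoplasmic pre-60S particles should shift it from nucleus to cytosol. Check that it starts mostly nuclear in your leaves. I'd skip RPL24C, which in Arabidopsis is already bright in the cytosol and can dim there when stuck. Add an ENP1 or PNO1 reporter for any 40S targets.

Infiltrate silenced leaves two to three weeks after VIGS at OD600 0.1 to 0.2, with a red nuclear marker. At 48 hours, measure cytosolic intensity and cytosolic/nuclear ratios in about 30 cells from each of four plants. Include TRV-GUS as the negative control and silencing of CIP111 (for NOG1) or LSG1 (for eIF6) as a likely positive. Check knockdown by RT-qPCR and fusion integrity by western, since free fluorophore mimics a hit.

Confirm hits with sucrose gradient westerns, which are also your fallback if nothing relocalises. Then spend the proteomics on reporter pulldowns from your best hit and control, in triplicate.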